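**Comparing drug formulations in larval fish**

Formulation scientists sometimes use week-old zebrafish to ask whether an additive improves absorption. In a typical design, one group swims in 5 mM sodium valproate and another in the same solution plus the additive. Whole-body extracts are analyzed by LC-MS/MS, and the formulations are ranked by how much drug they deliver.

Sample each formulation early as well as late: at 5 and 30 minutes, then at 1, 3, 8 and 18 hours. Compare the whole curves. An unchanging bath does not ensure a plateau, since absorption and elimination can shift, and an overnight ranking may compare two declining tails.

For plain valproate, anticipate 2–3% of the bath concentration at one hour and about a third of that at five minutes and overnight. Calibrate from 0.1% to 10%, extending upward if the additive requires it. Because evidence across laboratories is mixed, confirm each curve's shape in a pilot.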